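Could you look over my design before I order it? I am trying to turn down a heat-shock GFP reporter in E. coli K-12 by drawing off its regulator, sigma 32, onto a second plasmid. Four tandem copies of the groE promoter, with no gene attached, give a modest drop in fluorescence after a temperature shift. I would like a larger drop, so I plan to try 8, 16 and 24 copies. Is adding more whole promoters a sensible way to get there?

Yes, go ahead with whole promoters. They can be the weaker choice when the target is a repressor such as TetR, whose operators capture it better once separated from the promoter. Your target is a sigma factor, which recognizes the promoter itself as part of RNA polymerase. Trimming away the promoter elements would remove the very site you need.

Build your three lengths on the present backbone, keeping the −35 and −10 elements and their spacing intact, and put a terminator after each array. Calculate sites per cell as promoter copies times plasmid copy number.

Measure them together with your four-copy construct and the empty backbone, using the same temperature shift and sampling times. Record growth as well, since the cells need sigma 32 for their own heat-shock genes. Plot basal and induced fluorescence, normalized to cell density, against site count, and take the shortest array that gives the reduction you want.

Finally, use a recA-deficient host if you can, and digest the plasmid after passaging, because long promoter repeats can shorten.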